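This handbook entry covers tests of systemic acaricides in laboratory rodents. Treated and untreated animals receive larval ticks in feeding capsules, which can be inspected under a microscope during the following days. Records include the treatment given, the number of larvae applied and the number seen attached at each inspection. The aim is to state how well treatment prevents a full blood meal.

1. Apply 40 larvae each to about ten treated and ten concurrent control hosts per time point, so that yields are comparable.
2. Never calculate efficacy by subtracting attachment counts. Hidden feeders, late arrivals and attached corpses make protection look better than it is. If those counts are all you have, state that completed feeding was not measured.
3. Cage hosts singly on wire over water to catch departing larvae. Collect twice daily from infestation through day 4, or until feeding ends, separating replete from flat larvae.
4. Report 100 × (C − T) / C, using mean replete larvae per control (C) and treated (T) host, because these represent finished meals.
5. Recalculate with molted nymphs after about eight weeks, because some fed larvae die later.
6. Analyze by host, report how many yielded replete larvae, and measure plasma drug in each treated animal. One underdosed host can explain all survivors.
7. Verify that all controls yielded replete larvae, and compare the proportions of larvae accounted for, since uneven losses can bias the result.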